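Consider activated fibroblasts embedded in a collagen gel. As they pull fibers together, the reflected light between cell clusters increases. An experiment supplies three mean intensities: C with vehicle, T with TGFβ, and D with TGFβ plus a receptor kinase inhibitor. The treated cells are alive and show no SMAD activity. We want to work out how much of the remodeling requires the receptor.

TGFβ contributes T − C and the drug removes T − D, giving inhibition (T − D)/(T − C). However, D includes any remodeling the drug causes. If that contribution is S, even complete blockade yields only 1 − S/(T − C).

S can cancel everything: LY2109761 suppresses remodeling near 2 µM but drives it through MEK–ERK at 20 µM, unnoticed by SMAD or viability assays. Therefore, measure remodeling across threefold dilutions from 20 to 0.25 µM, and expose stimulation by comparing drug alone with vehicle. These doses rest on one culture system, so find your own minimum before inferring receptor independence.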